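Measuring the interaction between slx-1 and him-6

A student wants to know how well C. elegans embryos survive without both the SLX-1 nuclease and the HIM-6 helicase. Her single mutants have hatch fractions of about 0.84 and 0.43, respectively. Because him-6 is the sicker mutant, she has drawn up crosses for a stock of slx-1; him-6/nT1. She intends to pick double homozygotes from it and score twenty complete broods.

She should build slx-1/hT2; him-6 instead. The parental balancer can influence homozygotes that have not inherited it. With nT1, expect this genotype to look completely lethal, however many broods are scored. With hT2, expect roughly one egg in five or six to hatch.

Outcross the mutations at least four times, use GFP-marked hT2, and freeze the stock early, since him-6 destabilizes the genome. Pick non-green L4 hermaphrodites from green mothers, and divide hatched eggs by eggs laid. Score only this first homozygous generation, because later ones fluctuate. Independence predicts 0.84 × 0.43, or about 36%, so hatching near half that level indicates a synthetic reduction.

Separately, propagate the homozygotes without a balancer, genotype the survivors, and repeat with a second allele. These checks are the reason to favor the hT2 estimate. They remain worthwhile because the mechanism is unknown, direct comparisons are few, and background differences are not fully excluded. If nothing hatches, confirm the result through another balancer or genotyped offspring of unbalanced heterozygotes before attributing it to the genotype.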